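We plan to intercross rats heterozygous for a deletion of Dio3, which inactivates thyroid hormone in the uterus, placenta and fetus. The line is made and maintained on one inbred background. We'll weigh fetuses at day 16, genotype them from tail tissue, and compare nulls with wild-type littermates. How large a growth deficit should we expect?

Background variation is the usual worry, but your inbred line takes care of it. I'm more concerned that your controls share the pregnancy you're perturbing. When a baseline moves with the test group, the gap understates the effect. In assays of bacteria capturing virus-like particles, blanks lacking the target protein can stick nonspecifically more than the test particles do, probably through sugars, so subtracting them understates capture.

Your blank is a fetus with a mutant mother and mutant neighbours, so you might see no deficit even if every fetus is small. In Dio3 mouse intercrosses, wild types can themselves be delayed or malformed, possibly through altered hormone exposure. In rats this is only a suspicion.

To settle it, run concurrent wild-type × wild-type matings from your colony, matched for age and parity. Keep the two wild-type groups separate. Compare nulls with littermates, then wild types between crosses, counting dams as replicates. Add those differences to get the full deficit.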